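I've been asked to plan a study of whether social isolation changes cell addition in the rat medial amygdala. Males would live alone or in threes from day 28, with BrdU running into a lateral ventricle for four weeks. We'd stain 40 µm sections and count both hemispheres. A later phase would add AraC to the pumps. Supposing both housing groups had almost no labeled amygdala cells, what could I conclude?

A blank would mean something only if the label had been there when the cells divided, and this label has a journey to make. Where a substance is carried off as it spreads, its concentration falls with distance from the source. Cells beyond its range look exactly like cells that never divided.

Here the journey is from ventricular fluid to a lateral nucleus. Even over four weeks, BrdU given this way labels plenty of cells near rat ventricles yet appears to miss the medial amygdala. Clearance is probably why, though the evidence is thin and gives no cutoff distance. Both groups would be pushed toward zero, and I might report that the region adds no cells, or that housing is irrelevant. Bright staining beside the ventricle would vouch only for my pump and antibody.

I could conclude neither, so I'll change the route. Both groups will get daily intraperitoneal BrdU throughout the four weeks, at the lowest dose in the customary 50–200 mg/kg range that gives dependable counts and normal growth. Injections catch only some divisions, so the counts will be relative.

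Ventricular AraC appears to miss this nucleus too. Before the later phase, I'll compare it with vehicle using injected BrdU, count a periventricular control region alongside, and continue only if amygdala counts also drop.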